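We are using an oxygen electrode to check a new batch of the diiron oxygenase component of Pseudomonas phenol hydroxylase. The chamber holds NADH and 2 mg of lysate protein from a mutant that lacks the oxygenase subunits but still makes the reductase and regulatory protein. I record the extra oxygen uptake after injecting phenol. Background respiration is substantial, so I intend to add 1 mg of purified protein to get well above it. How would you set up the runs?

Begin with 0.2 mg, which is 0.1 mg per mg of lysate protein. Your proposed milligram could make good enzyme look dead, because excess oxygenase can slow turnover, probably by tying up the lysate's scarce partners. Keeping lysate constant, run 0, 0.05, 0.1, 0.2 and 0.4 mg. Subtract the zero-dose phenol response, and divide by oxygenase mass only where the net rate rises proportionally. The starting ratio is borrowed from another enzyme, so let this series locate your optimum. If uptake stays weak, go lower or add equimolar purified regulatory protein before rejecting the batch.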